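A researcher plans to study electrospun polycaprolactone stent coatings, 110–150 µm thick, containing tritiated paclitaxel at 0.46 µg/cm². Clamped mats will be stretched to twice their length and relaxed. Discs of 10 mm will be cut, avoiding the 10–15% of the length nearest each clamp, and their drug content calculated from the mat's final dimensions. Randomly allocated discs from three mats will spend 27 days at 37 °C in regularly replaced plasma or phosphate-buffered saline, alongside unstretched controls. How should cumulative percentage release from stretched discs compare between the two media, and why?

Paclitaxel is very hydrophobic and partitions strongly into polycaprolactone. In saline, little dissolved drug is needed to slow further release between medium changes. In plasma, albumin and lipoproteins bind it, keeping the free concentration low and maintaining the gradient out of the fibres.

Cumulative percentage release should therefore be higher in plasma. Both curves should show an early fast phase and then slow, with saline lagging well behind. The exact gap depends on medium volume and replacement frequency. Polycaprolactone degrades little in 27 days, so diffusion and partitioning dominate.

Uneven stretching could leave some discs with more or less drug than calculated. However, the most distorted regions near the clamps are excluded, and the final dimensions account for average thinning. Random allocation spreads the remaining variation across both media, while any common error in calculated loading scales both curves equally. This should add some scatter without changing the ranking, so the stretched discs should release their drug faster, and more of it by day 27, in plasma.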